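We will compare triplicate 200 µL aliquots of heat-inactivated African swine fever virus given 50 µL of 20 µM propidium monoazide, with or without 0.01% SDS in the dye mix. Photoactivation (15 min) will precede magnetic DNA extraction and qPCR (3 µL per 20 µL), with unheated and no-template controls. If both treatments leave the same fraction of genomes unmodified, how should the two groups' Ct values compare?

I start from what propidium monoazide was developed on: bacteria, whose intact membranes exclude the dye while damaged ones admit it. The method relies on killing opening that barrier, and on the exposed DNA being accessible. African swine fever virus wraps its double-stranded genome in several protein and lipid layers, and heat can destroy infectivity without opening them all. That is a good reason to try SDS, and a reason not to equate surviving signal with infectivity. Here, though, I am told that both treatments leave the same fraction unmodified, so any Ct difference would have to arise downstream.

Could SDS inhibit the polymerase and imitate better dye blocking? It is a potent inhibitor, becoming troublesome at roughly 0.005 to 0.01% in a reaction. But 50 µL of 0.01% in a total of 250 µL gives only 0.002%. Even if that concentration passed unchanged into the eluate, using 3 µL in 20 µL would leave 0.0003%, more than tenfold below the troublesome range. Reaching that range would require extraction to concentrate the detergent, whereas bead washing removes nearly all of it.

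Could SDS instead change DNA recovery? A one-cycle shift needs about a twofold change in yield. This trace of detergent is negligible beside the chaotropes and detergents in a normal lysis buffer, which should open the particles and drive bead binding equally in both groups.

I therefore expect essentially the same Ct with and without SDS, within ordinary replicate scatter of roughly half a cycle. Equal inputs and equal unmodified fractions supply equal amounts of amplifiable template. Both groups should come up later than the unheated control to the extent that heating exposed their genomes to the dye, but SDS should add no delay of its own.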